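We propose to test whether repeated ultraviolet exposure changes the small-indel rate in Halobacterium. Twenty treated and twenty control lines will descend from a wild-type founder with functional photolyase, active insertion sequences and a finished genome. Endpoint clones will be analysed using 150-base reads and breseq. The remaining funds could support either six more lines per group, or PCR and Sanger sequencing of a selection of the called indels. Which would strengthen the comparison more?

Review. The endpoint is a count within a category assigned by software, from reads too short to cross some of the possible mutations. If a long insert repeats sequence found elsewhere, the evidence for its bulk can be scattered among other loci, and it is classed by the little that remains. Replication doesn't reduce that error, since every replicate is read the same way.

Here the long inserts are insertion sequences, and what remains is the target duplication. breseq can show only "(11 bp)1→2" for the whole event, probably through this loss of the internal reads. Should irradiation stimulate transposition, you could report a rise in small indels that never occurred, and extra lines would merely make it look more convincing.

I would fund the PCR, and choose the sites deliberately. In both groups, move duplications of about 8–11 bp into a class of probable element insertions, and examine their clipped reads and mates. Amplify representatives of every length, plus any ambiguous sites, alongside the founder, using unique flanking primers and extension for several kilobases. A gain of around 0.5–2 kb indicates an insertion, which Sanger reads from both ends can identify. Report confirmed and inferred insertions separately, and return a flagged call to the small-indel count only when reads or PCR show that its two copies are adjacent.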